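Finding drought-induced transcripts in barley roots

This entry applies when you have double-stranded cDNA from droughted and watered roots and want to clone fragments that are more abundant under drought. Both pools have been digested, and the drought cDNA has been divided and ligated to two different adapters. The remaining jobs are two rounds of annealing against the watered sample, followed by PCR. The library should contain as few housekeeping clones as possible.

Clones in a suppression subtractive library arise from strands that stay single through the first hybridization, then find partners bearing the other adapter in the second. A long first round improves subtraction but nearly stalls annealing. Beyond roughly 18 hours, unchanged buffer may yield no library.

1. Mix 10 ng of each ligated portion separately with 600 ng of watered cDNA in 5 µl of buffer containing 5% polyethylene glycol (PEG) 8000. The excess captures shared sequences.
2. Denature under oil and hold at 68 °C for 45 hours to deplete common fragments.
3. Combine without denaturing, which would undo the subtraction.
4. **Raise PEG to 15%** by adding 2.5 µl of 55% stock to the 10 µl. Crowding restarts annealing and makes the long wait worthwhile.
5. Incubate for 24 hours, dilute, fill in the ends to create primer sites, and run nested PCR.

These timings have limited support, from mammalian material. For barley, try several first-round lengths with and without step 4, checking for product before measuring enrichment of a known drought transcript.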